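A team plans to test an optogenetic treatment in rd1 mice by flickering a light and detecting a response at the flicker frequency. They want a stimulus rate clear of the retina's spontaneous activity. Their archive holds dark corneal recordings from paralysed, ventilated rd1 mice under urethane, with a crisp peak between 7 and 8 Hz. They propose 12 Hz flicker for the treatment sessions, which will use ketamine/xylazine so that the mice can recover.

**1. Does the archive show that 12 Hz will be quiet?**

No. Urethane slows the rd1 oscillation to about 7-8 Hz and squeezes it to roughly 1 Hz wide. Under ketamine/xylazine it lies at 10-15 Hz and is about 5 Hz wide, agreeing in frequency with isolated retina. The proposed flicker would land inside the spontaneous peak, where background power could hide a response or pass for one. Paralysis and ventilation do not explain the difference, so removing them from a urethane protocol would not help.

**2. How should the team measure the band to avoid?**

They should collect new baselines under intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg). This lasts about an hour, so they should top up earlier with 10% of the ketamine dose. Benzodiazepines must be left out because diazepam nearly abolishes the rhythm. The mice can breathe spontaneously, since breathing artefacts at 1-3 Hz lie well below the peak.

With the head fixed and whiskers taped back, they record from the cornea in darkness at 0.1-500 Hz, sampling at 2 kHz. They filter five-second epochs at 1-45 Hz, discard artefacts and average the spectra for each eye. Fitting log power with an aperiodic background plus Gaussians gives the centre as the Gaussian mean and the full width at half maximum as 2.355 standard deviations. The band to avoid is the median width around the median centre, enlarged to cover the spread of centres. The urethane files stay out of this calculation.

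**3. How should they then choose the flicker rate?**

They should pick a rate well outside that band and its harmonics, within the range the optogenetic tool can follow. They should verify that the peak is absent in healthy mice and independent of breathing and heartbeat. Because the expected values rest on few animals, none awake, each mouse's dark baseline should confirm that the chosen rate is quiet.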